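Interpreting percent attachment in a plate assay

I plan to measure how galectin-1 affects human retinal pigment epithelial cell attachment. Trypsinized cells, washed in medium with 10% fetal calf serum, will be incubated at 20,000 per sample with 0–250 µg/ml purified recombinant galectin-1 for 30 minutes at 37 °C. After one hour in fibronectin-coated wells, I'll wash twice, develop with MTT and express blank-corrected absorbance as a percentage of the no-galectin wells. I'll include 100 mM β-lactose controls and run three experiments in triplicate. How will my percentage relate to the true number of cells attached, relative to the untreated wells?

MTT absorbance reflects the number of cells left after washing multiplied by the dye each one reduces. At 20,000 cells or fewer per well it should be roughly linear with number, and the assay is too short for proliferation to matter.

The percentage would mislead if galectin-1 killed cells or lowered their metabolism, and lactose would not exclude that, since it could block toxicity as well as effects on adhesion. But exposure lasts only 90 minutes before free lectin is washed away. Galectin-1 killing is chiefly associated with susceptible cells such as activated T cells, whereas pigment epithelial cells are robust and make galectin-1 themselves. A substantial loss of reducing capacity in cells that remain attached is unlikely over this interval.

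Your percentage should therefore track relative attachment closely, within pipetting and washing error. A reading of 50% means about half as many cells attached as in untreated wells, and reversal by lactose, compared with lactose alone, would indicate that the effect depends on carbohydrate binding.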